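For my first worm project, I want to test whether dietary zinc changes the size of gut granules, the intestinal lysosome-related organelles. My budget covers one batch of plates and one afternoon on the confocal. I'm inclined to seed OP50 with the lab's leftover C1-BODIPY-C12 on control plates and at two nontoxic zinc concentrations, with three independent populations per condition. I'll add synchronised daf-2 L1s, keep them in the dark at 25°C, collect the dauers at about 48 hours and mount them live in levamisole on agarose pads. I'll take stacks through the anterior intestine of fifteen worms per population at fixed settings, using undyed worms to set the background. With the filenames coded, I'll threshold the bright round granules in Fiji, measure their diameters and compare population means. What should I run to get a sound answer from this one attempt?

My analysis treats every bright round object as a gut granule, but C1-BODIPY-C12 is a fatty acid analogue that enters lipid droplets as well as lysosome-related organelles. Even in feeding worms that makes identification awkward. In daf-2 dauers, which stockpile fat and then stop eating, the intestine will be packed with droplets of similar size and shape. I think there is a high risk that I would mostly measure fat stores, and an effect of zinc on those would look just like the result I want. Undyed worms would only set the background, and coded filenames cannot tell me which organelle I have outlined.

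Gut granules have their own marker, a blue autofluorescence that lipid droplets lack. It is best excited in the ultraviolet but should be usable with the 405 nm laser. Zinc might change its brightness or make the granules lobed, so my diameters will describe the fluorescent compartment and may not capture the whole organelle.

Dauers also suit a dietary question poorly. They would take in zinc only before arrest, then remodel the intestine, and nothing in my question requires that. The same strain should keep feeding and developing at 15°C.

The rest worries me less. Nontoxic doses make general sickness an unlikely explanation, and live mounting in levamisole avoids fixation damage. Comparing three population means per condition is the right replication, although it could miss a small effect.

I will leave out the BODIPY and image blue autofluorescence at 405 nm, taking background from granule-free cytoplasm. I will also grow the worms at 15°C and collect feeding L4s, booking the confocal for about four days after plating and picking by stage, since daf-2 can lag. The zinc doses, fixed settings, coded files and comparison of population means will stay as planned.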